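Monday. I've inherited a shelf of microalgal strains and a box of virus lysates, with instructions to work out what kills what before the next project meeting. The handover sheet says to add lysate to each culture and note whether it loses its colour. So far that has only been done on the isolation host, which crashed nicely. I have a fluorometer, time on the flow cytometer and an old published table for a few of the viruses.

What would a culture staying green actually tell me? Only that it didn't visibly lyse in liquid. The same virus might clear that strain in soft agarose, and on the less susceptible strains I could miss something like half the plate positives. The crashed isolation host is no reassurance, since very susceptible cells tend to die in either setup. Nor can I just switch to plates, because the odd pair lyses only in liquid. So every strain gets both.

1. I'll split each starter culture between the assays and use one lysate batch, under the same light and temperature. The previously published viruses go in too, as evolution or procedural differences could have shifted their scores.
2. I'll set exponentially growing cells in medium with 0.15% agarose and add duplicate 3 µl spots. On day seven I'll call the clearing strong, small or turbid, or absent.
3. Tubes will start near 10^6 cells and 10^7 particles per ml. I'll plot infected over control chlorophyll fluorescence for about fifteen days, watching for slow declines or regrowth.
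4. Virus can multiply without obvious killing, so I need particle counts from all cultures, expressed as ln(final/initial). I'll check any rise by titrating on the isolation host against a cell-free control.
5. Wherever plate and tube conflict, I'll repeat with serial dilutions. Neat lysate might clear a patch without replicating, but separate plaques far down the series indicate propagation.
6. My table will show plate lysis, liquid lysis and virus production individually. Conflicts that recur get "assay-dependent", and two negatives get "no detected lysis".

If something won't grow in agarose, I'll try several doses in liquid and claim nothing beyond liquid.

I shouldn't offer a mechanism at the meeting. Physiology, dose or ease of detection could each contribute. The evidence comes from one algal system, so only my paired results can show how much this matters here.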